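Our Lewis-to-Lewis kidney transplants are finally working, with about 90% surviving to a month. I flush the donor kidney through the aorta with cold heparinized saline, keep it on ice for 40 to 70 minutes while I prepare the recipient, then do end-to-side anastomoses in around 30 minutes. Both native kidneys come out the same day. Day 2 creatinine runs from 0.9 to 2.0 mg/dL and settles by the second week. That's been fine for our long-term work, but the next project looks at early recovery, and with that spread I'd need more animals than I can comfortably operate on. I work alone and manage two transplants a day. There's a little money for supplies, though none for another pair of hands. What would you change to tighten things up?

I'd first replace the saline with a preservation solution and fix the cold time. Even over short periods on ice, a saline flush can itself injure tubules, probably because unbuffered sodium chloride promotes swelling as the sodium pumps stop. The difference between 40 and 70 minutes may matter too, and neither change needs extra hands.

In order of priority, I would do the following:

- Flush and store in HTK or UW at 4°C, using about 5 mL at a fixed gravity pressure of roughly 100 cm of water. HTK is simpler because it needs no rinse. Rinse UW out with 1 to 2 mL of cold saline just before implantation because of its potassium.
- Give every graft the same cold time, say 75 minutes, so that you can always meet it. Waiting out the timer is easier than hurrying the recipient.
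- Keep the graft cold while sewing, since rewarming may contribute as much spread as storage. Wrap it in cold gauze, drip on iced saline at set intervals, and unclamp at a fixed time you can reliably meet, such as 35 minutes.
- Hold the recipient at 37°C with a rectal probe and feedback pad, which is where I'd spend any remaining money.
- Standardize fluids, for example 3 mL of warm saline subcutaneously at closure and the next morning. Use one sex and a narrow weight range, and bleed at exactly 24, 48 and 72 hours after reperfusion.

Before starting, plot your existing day 2 creatinines against cold time, anastomosis time and first versus second operation of the day. Any clear trend tells you where to concentrate. Then try six to eight transplants with the new routine and use that spread to estimate group sizes. Saline's harm at short cold times may not hold in every lab, so alternate these with a few saline grafts at identical timings to check whether the switch helps yours. If isolated high values persist, check for hydronephrosis or a narrowed artery.

Better preservation may leave too little injury to study. If so, lengthen cold storage deliberately, piloting a few hours first. For the experiment, run one control and one treated rat each day in random order, and analyze the whole creatinine curve with day as a block.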